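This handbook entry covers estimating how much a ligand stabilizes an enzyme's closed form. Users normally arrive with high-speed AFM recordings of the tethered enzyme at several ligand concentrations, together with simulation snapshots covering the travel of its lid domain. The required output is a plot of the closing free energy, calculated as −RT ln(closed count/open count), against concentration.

Count states with a classifier trained on motion-distorted images.

1. Render snapshots both cleanly and with fresh pose jitter on every scan line, covering your recordings' raggedness, because tethered enzymes move during scanning.
2. Train classification and denoising together on these pairs. Static matching follows distorted edges and can bias counts despite a known tip and limited tilt.
3. Assign states before fitting orientation to denoised frames, so tilt cannot substitute for lid movement.
4. Check distorted, held-out trajectories before calculating free energies, because experimental support remains sparse.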